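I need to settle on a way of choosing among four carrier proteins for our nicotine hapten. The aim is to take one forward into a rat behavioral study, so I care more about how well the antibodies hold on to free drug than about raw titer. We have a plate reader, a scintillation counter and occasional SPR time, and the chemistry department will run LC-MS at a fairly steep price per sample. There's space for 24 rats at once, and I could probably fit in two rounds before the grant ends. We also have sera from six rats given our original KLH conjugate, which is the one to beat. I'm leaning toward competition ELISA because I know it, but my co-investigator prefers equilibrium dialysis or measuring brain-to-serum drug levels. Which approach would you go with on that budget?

I'd rank the carriers by equilibrium dialysis with tritiated nicotine, then spend the LC-MS money confirming the finalists by brain and serum levels. Dialysis measures binding of free drug in solution, gives both affinity and capacity, and uses the counter you already have. Competition ELISA is a useful check, but its IC50 depends on the coating conjugate and linker recognition, so it can misrank close candidates.

1. Develop the assay on your six KLH sera first. Dialyze diluted serum against buffer at pH 7.4 using a roughly 10 kDa membrane, spanning about 1 to 1,000 nM nicotine. Establish the equilibration time, check recovery and quenching, and use naive serum for nonspecific binding.

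2. In round one, give five rats each candidate and four the KLH conjugate, since archived sera cannot control for cohort differences. Keep the adjuvant and dose constant, and match hapten loading as closely as possible, because it can outweigh the carrier effect. A typical schedule is 25 to 100 micrograms on days 0, 21 and 42, with a bleed 7 to 10 days later.

3. Rank individual sera by Kd and binding-site concentration, and favor those leaving the least free drug at a relevant nicotine level. High affinity with little capacity will saturate during behavioral dosing.

4. In round two, use six rats each for the best two candidates, KLH and an unconjugated carrier control. Give 0.03 mg/kg nicotine intravenously, calculated as free base, and collect brain and serum at a fixed time around three to five minutes later. That makes 48 LC-MS samples. Ask for total serum nicotine, including the antibody-bound drug.

Take forward the conjugate giving the lowest brain nicotine, and keep KLH if neither convincingly beats it. If LC-MS is too expensive, use tritiated tracer in that challenge, as metabolism is limited so early. If radiolabel is unavailable, screen by competition ELISA with an unrelated coating carrier and different linker. I'd skip SPR, which is awkward with such a small analyte and polyclonal sera.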